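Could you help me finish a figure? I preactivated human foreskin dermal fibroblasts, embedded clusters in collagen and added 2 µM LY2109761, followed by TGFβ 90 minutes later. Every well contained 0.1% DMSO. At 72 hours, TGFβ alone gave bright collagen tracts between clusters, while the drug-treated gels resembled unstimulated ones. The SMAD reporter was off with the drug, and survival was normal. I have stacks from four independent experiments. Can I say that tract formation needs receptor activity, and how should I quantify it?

Yes, the straightforward reading is appropriate. This compound becomes misleading at high concentrations, above roughly 10 µM, where remodeling can return despite silent SMAD. At 20 µM it can stimulate the cells through MEK–ERK and make the receptor seem unnecessary. You used 2 µM, which lies in the suppressive range for activated dermal fibroblasts, and your tracts disappeared. There is no leftover activity to explain, so proceed with the data you have.

1. Define one measurement box and put it midway between each cluster pair, avoiding cells. Use pairs with comparable spacing, and apply the same exclusion rules to all groups with the labels hidden.

2. Take the mean reflection intensity over the same depth in every stack. Combine these into one value per condition per experiment, because pairs sharing a gel are not independent.

3. Verify numerically that the TGFβ value exceeds the vehicle value in each experiment. That difference is the response available to be inhibited.

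4. Work out the fraction blocked as (TGFβ − TGFβ with drug)/(TGFβ − vehicle). Complete suppression gives one. Keep any values slightly above one, since trimming them would bias the average.

5. Plot the four fractions with their mean and confidence interval. For a formal test, compare TGFβ with and without drug, paired by experiment.

6. Put the reporter and survival data in neighboring panels. They show that the pathway was inhibited and that the missing tracts are not due to dead cells. Display representative images with identical contrast settings.

7. State the concentration, pretreatment time, solvent level and endpoint in the legend.

If the measurements agree with your images, write that receptor kinase inhibition suppressed TGFβ-induced tract formation, supporting a continued need for receptor signaling after preactivation. Keep the claim to this culture model, and the figure is ready.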